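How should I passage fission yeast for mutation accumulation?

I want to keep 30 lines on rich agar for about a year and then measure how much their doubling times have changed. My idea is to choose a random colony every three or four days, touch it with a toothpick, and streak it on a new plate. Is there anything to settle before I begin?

Best answer: Transfer from a suspension of the entire colony, and harvest at the same age every time.

Choosing a random colony leaves open which of its cells the toothpick collects. In E. coli passaged for months on LB agar, large picks from the center produce lines that grow more slowly and withstand heat and ethanol better than edge-picked lines. Starting each colony from one cell does not prevent this. Yeast and small toothpick picks are untested, so treat position as something to control without assuming your lines would shift the same way.

Mixing takes little time and represents each region according to its cell numbers. It doesn't guarantee freedom from selection, since beneficial mutations are over-represented in simulations even with random whole-colony sampling.

Start all 30 lines from one colony, freeze that ancestor, and bank the lines every 50 transfers in 25% glycerol at −80 °C. Dot each plate before spreading. Replace "three or four days" with a fixed 72 h, then lift the whole colony closest to the dot, vortex it in PBS, and spread a dilution that gives separate colonies.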